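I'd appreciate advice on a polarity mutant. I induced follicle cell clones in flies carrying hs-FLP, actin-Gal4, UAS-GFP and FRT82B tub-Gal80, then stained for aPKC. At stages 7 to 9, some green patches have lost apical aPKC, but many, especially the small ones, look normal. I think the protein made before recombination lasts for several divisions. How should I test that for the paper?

First establish that the normal patches are mutant. With your driver, GFP can escape Gal80 repression from stage 6 onward, making a fully penetrant defect look partial. A small patch could be either a recent clone or a leak.

1. Rescore your slides using only stage 5 and younger chambers.

2. Examine matched flies with no FLP, stage by stage, under identical conditions. The warning rests on a single laboratory's experience, and green cells here will show whether it applies to you.

3. Repeat stages 7 to 9 with clones marked by absence of ubiquitin-driven nuclear GFP. Part the ovarioles gently with needles, and delay pipetting until they are fixed, using 1000 µl tips.

4. Screen for false clones, since damage can remove nuclear GFP and aPKC together. Look for a twin spot, distrust residual GFP or dim nurse cells nearby, and inspect equally handled ovaries in which clones cannot arise.

Then compare penetrance at matching stages. If independently marked mutants still include normal cells, perdurance deserves testing. If they don't, mislabelling is the likelier explanation.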